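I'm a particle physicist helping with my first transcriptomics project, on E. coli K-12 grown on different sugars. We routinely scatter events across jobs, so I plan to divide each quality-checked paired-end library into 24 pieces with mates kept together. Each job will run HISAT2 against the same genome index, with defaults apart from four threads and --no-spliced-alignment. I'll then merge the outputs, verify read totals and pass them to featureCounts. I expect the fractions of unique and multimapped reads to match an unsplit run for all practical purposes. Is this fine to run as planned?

Scattering is safe if each read pair is aligned independently of the others in its job, so the issue is whether HISAT2 carries information between reads. In its usual mode it does, because splice sites discovered from earlier reads can help align later ones. Dividing a library would change that shared knowledge. Here, however, spliced alignment is disabled, as is appropriate for E. coli, so that dependence should disappear.

The same option also makes the maximum fragment length, 500 bases by default, relevant to whether mates count as concordant. This could affect unusually long fragments, but it applies identically in split and unsplit runs.

Repeats are the next candidate, particularly the seven ribosomal RNA operons and the insertion sequences. Whether a pair maps to several places depends on its sequence and the index, and every job sees the whole genome. Ties are broken with a pseudorandom generator seeded from the read's own information, so moving an unchanged record to another file should not matter. Four threads can alter output order, but should not materially alter mapping categories.

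Merging preserves the tags that featureCounts uses to recognise multimapped reads, and keeping mates together preserves the pairing. Counting happens once on the merged library, so no abundance estimate is being made from a small piece. The planned check of read totals should catch a missing or duplicated job.

None of these mechanisms gives a credible reason for a meaningful difference. The unique and multimapped fractions are very likely to match an unsplit run for all practical purposes, and the workflow is fine to run as planned.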